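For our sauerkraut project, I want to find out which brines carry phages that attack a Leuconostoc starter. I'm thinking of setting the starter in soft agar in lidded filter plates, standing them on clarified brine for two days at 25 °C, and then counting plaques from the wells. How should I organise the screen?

I need to settle the cover first. A loose lid gives false negatives in soft agar with lambda on E. coli overnight at 37 °C, whereas adhesive PCR film permits recovery. For Leuconostoc, that is a risk to check.

I'll incubate a plate, half filmed and half lidded, over a known starter phage at 10^6 PFU/mL. Host wells must out-titre host-free wells to show more than diffusion. Unless the lid performs at least equally, allowing for lost liquid, I'll screen under film and give any lidded negatives a sealed repeat.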